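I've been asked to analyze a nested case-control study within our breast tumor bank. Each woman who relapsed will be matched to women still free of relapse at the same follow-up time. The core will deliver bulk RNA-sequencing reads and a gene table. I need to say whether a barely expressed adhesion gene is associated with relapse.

I could just model the core's table, but then I would never see whether the answer depends on its processing. In TCGA lung adenocarcinoma and clear cell kidney cancer, two standard pipelines rank patients very differently for LHFPL5. Sparse reads might be responsible, or something peculiar to that locus, so for my gene this is a risk to check. Matching women offers no protection against their expression values changing order.

I'll write down now that the core's table is primary, and requantify the reads with a separate pipeline. Using only women with both values and complete records, I'll calculate Spearman's correlation and the fraction landing on opposite sides of the median. Then I'll turn each log-scale measure into z-scores and fit the same Cox model, stratified by matched set, to each.

It may not be the best possible check, but it is manageable. One significant result beside one null result wouldn't show that the estimates differ statistically. I'll report both hazard ratios, their 95% intervals and the agreement statistics, and if the verdicts split, I'll keep the primary and call it pipeline-sensitive.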